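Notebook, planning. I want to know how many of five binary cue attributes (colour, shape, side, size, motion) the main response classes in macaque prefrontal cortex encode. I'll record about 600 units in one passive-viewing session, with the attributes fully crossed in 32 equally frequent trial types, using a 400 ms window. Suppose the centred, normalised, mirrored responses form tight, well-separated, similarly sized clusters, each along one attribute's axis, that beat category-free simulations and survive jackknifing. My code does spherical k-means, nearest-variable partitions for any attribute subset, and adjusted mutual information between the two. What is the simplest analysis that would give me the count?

I could run all 31 nonempty attribute subsets against a range of cluster numbers and take the highest adjusted mutual information. But I should check what that would add, given that I am already supposing tight clusters, each lying along one attribute's axis.

Could an axis be ambiguous? With correlated variables it could, since a cluster might sit close to several candidates. My 32 trial types are fully crossed and equally frequent, so the five centred contrasts are orthogonal, both to each other and to their interactions. A centroid aligned with colour cannot also be aligned with shape or with their conjunction.

Mirroring does affect the arithmetic. Every response appears with its negative, so one encoded attribute produces two opposite clusters. Counting clusters would double the answer, whereas counting axes without regard to sign is safe. That also protects me if k-means splits one class, because both pieces get the same label. Normalisation could inflate noisy, untuned units, but those would scatter across directions, and my clusters have already beaten the category-free simulations and survived jackknifing. Their similar sizes also make it unlikely that a main class has been swallowed by another.

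Would the subset search at least be a more objective count? If the clusters occupy three axes, offering a fourth attribute will attract almost no units, leaving the nearest-variable partition practically unchanged. The true subset and its supersets would then score almost identically, and a few stray units could choose the winner. I would need a tie-breaking rule just to recover what the centroids already show.

So I'll take the spherical k-means centroids, label each by the attribute with which it has the largest absolute cosine, and count the distinct labels. Under these suppositions I'm very sure that gives the number of attributes the main classes encode in this task and window.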